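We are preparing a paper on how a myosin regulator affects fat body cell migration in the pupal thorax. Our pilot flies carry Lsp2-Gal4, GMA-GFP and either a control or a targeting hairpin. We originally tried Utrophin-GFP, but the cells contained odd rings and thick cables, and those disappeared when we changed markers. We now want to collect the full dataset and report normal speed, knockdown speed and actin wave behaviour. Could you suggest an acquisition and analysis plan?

You accepted GMA-GFP because the rings and cables disappeared, but it alters migration speed without producing those Utrophin-GFP defects. Your control may therefore be abnormal despite its appearance, and sharing the marker between groups does not guarantee that its effect cancels.

1. Collect the final dataset with LifeAct-GFP, which causes no significant speed change in this system.
2. Include nuclear mCherry throughout, and add a control lacking the actin reporter, because insertion and expression level may matter.
3. Starting 16 hours after puparium formation, record the thorax every 90 seconds for three hours in roughly 20 pupae per genotype. Widefield is adequate.
4. Use checked nuclear tracks of 90 minutes or more to calculate path length per minute, averaged by pupa.
5. Estimate bias as control speed with LifeAct-GFP divided by control speed without it, minus one. Its confidence interval, calculated across pupae, should exclude biases comparable to your knockdown effect.
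6. Image horizontally moving cells by confocal every 30 seconds for 20 minutes. Controls should show roughly two waves peaking at the rear and a changing, incomplete meshwork.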